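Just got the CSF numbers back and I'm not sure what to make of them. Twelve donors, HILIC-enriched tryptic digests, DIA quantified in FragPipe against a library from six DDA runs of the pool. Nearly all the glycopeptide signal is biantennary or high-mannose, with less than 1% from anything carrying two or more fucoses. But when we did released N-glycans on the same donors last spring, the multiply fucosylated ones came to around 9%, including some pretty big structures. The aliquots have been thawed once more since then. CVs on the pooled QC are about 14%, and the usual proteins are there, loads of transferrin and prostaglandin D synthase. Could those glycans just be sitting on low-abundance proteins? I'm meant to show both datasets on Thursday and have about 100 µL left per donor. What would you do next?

I'd suspect the library first, since DIA can only quantify what it contains. FragPipe 22's default glyco-N-DIA workflow exports only glycans with UniMod identifiers, so check your version. Low-abundance carriers could contribute, but prostaglandin D synthase itself carries fucosylated brain-type glycans. One extra thaw won't explain this.

Trace your five strongest multiply fucosylated released compositions through the glycan database, psm.tsv, library.tsv and DIA report, then fix and rerun the step where they vanish. If that is export, check the builder's UniMod table. Adding missing entries may work, but confirm they get quantified. Also inspect sialylated assignments lacking NeuAc oxonium ions, because two fucoses exceed one NeuAc by only 1.02 Da.

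If they were never identified, extract their predicted precursors on abundant peptides in Skyline and check that your windows cover them. Only then spend CSF, pooling 5 to 10 µL per donor for targeted runs.

On Thursday, show both datasets as different measurements, noting that DIA covers only library glycoforms and marking any remaining discrepancy unresolved.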